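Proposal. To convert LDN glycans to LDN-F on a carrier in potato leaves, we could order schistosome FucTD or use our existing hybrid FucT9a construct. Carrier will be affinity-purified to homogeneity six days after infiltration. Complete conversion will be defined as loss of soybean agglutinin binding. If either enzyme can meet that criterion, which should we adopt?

Review. Interference from potato's own lectin is the first concern that comes to mind, but your purification removes it.

More important, success is defined by what the product fails to do. Many things can satisfy so loose a definition, and all get tallied as the target. Soil surveys likewise overstate threats to grass when their pathogen count includes a fungus that probably attacks moss.

Your tally would include branches without GalNAc alongside those where fucose masks it, making unequal enzymes look equivalent. In Nicotiana benthamiana both suppress binding, but FucT9a produces limited LDN-F and substantial fucosylated terminal GlcNAc, while FucTD gives mainly LDN-F without that side product.

Order FucTD, and verify it in potato. Release glycans with PNGase A, trim off unfucosylated branches enzymatically, and define conversion by LDN-F's share of the resulting mass spectrum.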